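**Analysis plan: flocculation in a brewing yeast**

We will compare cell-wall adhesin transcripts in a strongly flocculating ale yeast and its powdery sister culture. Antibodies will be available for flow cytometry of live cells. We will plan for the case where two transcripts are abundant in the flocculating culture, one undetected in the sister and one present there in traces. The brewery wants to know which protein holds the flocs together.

The natural first move is to choose the transcript missing from the sister and confirm that its protein coats most cells. However, an undetected transcript may simply be rare, and staining does not show adhesion. In one cultured line of rosetting malaria parasites, that approach picks the wrong protein, and the real adhesin is weakly transcribed in the non-adherent partner. That finding does not establish the same for yeast, so we will check function in our strain.

1. We will retain every abundant, enriched candidate, including the one with traces in the sister.
2. We will make each candidate's predicted binding domain and measure its attachment to yeast cells, alongside known binding and non-binding domains.
3. We will titrate antibodies against each domain side by side for floc disruption, with irrelevant and non-immune IgG. Conditions will need establishing for yeast.

A domain that binds will stay in contention even if its antibody leaves flocs intact. We will set aside a candidate that fails both assays when its rival passes, and report the protein supported by function.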